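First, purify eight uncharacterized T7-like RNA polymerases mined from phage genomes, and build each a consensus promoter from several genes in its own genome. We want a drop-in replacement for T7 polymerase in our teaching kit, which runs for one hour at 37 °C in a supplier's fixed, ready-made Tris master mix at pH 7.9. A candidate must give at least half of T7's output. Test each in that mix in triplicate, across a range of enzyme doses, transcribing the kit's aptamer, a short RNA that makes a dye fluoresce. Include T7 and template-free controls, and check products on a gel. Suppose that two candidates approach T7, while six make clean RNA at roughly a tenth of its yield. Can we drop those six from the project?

A tenth of T7's yield is five times below the cutoff, so could the test be hiding that much usable activity? Standard transcription mixes were tuned for T7, and a polymerase from another phage might prefer different salt, magnesium, pH or temperature. Some of the six could be excellent enzymes elsewhere. But would that help this kit? The supplier's mix is fixed, as is the hour at 37 °C, so an enzyme that needs other conditions is not a drop-in replacement. The test conditions are the conditions of use.

Could the promoters be at fault? T7-like polymerases are selective, and an inferred promoter might be imperfect. However, each consensus comes from several genes in the enzyme's own genome, and each yields clean RNA, which indicates recognition and productive initiation. A different promoter or transcript start might raise output, but nothing here points to a fivefold gain, and two candidates already work well with the same design procedure.

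What if the preparations simply contain little active protein? That would mislead at a single dose, because a mostly inactive preparation would look like a poor catalyst. The dose range gives such a preparation the chance to catch up, and would also reveal inhibition at high doses. Heavy ribonuclease contamination should produce smearing, which doesn't fit the clean products.

Might fluorescence understate the RNA made? The aptamer has to fold to light up the dye, but every enzyme makes the same aptamer in the same mix, and the gel gives an independent view of the product. Fluorescence is also what the students will see. Template-free controls account for background, and ordinary scatter among triplicates is far too small to turn a half into a tenth.

Yes, I would drop the six and continue with the two that approach T7. I am confident in that decision, because the six fall well short at exactly the job the kit needs them to do.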